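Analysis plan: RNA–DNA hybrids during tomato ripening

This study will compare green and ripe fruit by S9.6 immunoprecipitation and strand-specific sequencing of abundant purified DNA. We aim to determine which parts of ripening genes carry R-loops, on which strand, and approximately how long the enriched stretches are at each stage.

Digest the DNA with mung bean nuclease, 5 U per 100 µl, overnight at 37 °C, then purify it and sonicate to about 250 bp before immunoprecipitation. Restriction digestion would tie most peak edges to recognition sites. In Arabidopsis, the mung bean preparation largely relieves that bias while closely matching restriction-based maps. S1 at the same dose matches much less well and will not be substituted. For tomato, we will start with these conditions, verify stranded, RNase H-sensitive signal in one sample, and then process both stages.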